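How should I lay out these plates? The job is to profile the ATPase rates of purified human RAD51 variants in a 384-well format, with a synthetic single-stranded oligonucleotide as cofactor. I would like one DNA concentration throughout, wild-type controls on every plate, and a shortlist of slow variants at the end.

Flooding every well with oligonucleotide would be convenient, but it might cost me hits. On long circular ssDNA in 1 mM magnesium, surplus DNA pulls wild-type RAD51 down far enough to disguise at least one variant's nearly twofold turnover deficit. My substrate is different, so I need a pilot plate.

Each protein goes in at 2 μM with 1 mM ATP and DNA at 0, 3, 6, 12 and 60 μM, counted as nucleotides. That spans 0 to 30 nucleotides per protomer. I'll keep carryover of DNA storage buffer small and identical, and add higher points if the curves haven't levelled off.

Excess is usable for a variant only where wild type stays flat and their separation holds. Peak positions won't certify binding, so any variant I want to describe as binding normally also gets a gel shift.

I'll draft the screen at 6 μM nucleotides, or 3 per protomer. If the pilot shows wild type declining or the curves converging, I'll fix every well at the concentration where wild type is fastest.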